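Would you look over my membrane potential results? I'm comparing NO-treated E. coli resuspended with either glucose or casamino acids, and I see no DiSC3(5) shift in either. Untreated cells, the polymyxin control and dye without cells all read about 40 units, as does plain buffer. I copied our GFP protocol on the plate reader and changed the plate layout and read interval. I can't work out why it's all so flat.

You're almost certainly still reading at GFP wavelengths, around 485 nm excitation and 515 nm emission, where DiSC3(5) is essentially invisible. Dye without cells should be bright, so its matching plain buffer means these readings say nothing yet about membrane potential.

Set excitation to about 622 nm and emission to 670 nm, and check that any filters and dichroic suit that range. Read just buffer and 1 µM dye in a black plate, adjusting the gain to put the dye at about 70% of full scale. If they still match, make fresh dye from a light-protected DMSO stock. If that fails too, try another reader, since some detect far red poorly.

Once you have a signal, start with cells at an OD600 of 0.2 to 0.3, 1 µM dye and 1% DMSO. Adding 0.5 mg/mL BSA limits dye sticking to the plastic. Fluorescence should fall as polarised cells take up the dye, then rise with polymyxin. Wait for a stable baseline before treating, and shake between reads, because oxygen depletion also depolarises cells. Weak initial quenching usually means the outer membrane is excluding the dye, which a brief EDTA pretreatment can help.

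For the real comparison, give glucose and casamino acids their own untreated and polymyxin controls, and test the NO source and polymyxin against dye alone to catch direct effects on fluorescence.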